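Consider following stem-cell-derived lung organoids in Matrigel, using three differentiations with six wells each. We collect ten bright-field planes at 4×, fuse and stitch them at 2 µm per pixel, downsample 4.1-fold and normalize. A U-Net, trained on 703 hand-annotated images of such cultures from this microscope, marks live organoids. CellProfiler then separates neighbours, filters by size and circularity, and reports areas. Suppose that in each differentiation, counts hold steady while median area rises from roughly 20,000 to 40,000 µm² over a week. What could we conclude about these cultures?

Organoids in Matrigel are rounded objects whose edges show up well in bright-field without staining. Fusing the planes brings those at different depths into one image, and the U-Net outlines them as the annotators did on similar cultures from the same microscope. Each area is then a count of the pixels inside an outline. After downsampling, a pixel is 8.2 µm across, so an organoid of 20,000 µm² covers about 300 pixels and one of 40,000 µm² about 600.

We might wonder whether outlines drawn at this resolution could stray far enough from a careful manual tracing to mislead us. Treating the organoids as circles, their radius goes from about 80 to 113 µm, or roughly 10 to 14 pixels. Misplacing the entire edge by one pixel would alter an area by roughly 15–20%, but random errors would largely wash out of the median, and a consistent bias would push both time points the same way. To create a doubling, the outlines would have to creep outwards by about four pixels over the week, around typical organoids in all three differentiations. That is not plausible with unchanged imaging and a network trained on this material. Steady counts also argue against the rise coming from neighbours merging or small organoids dropping out.

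We can therefore conclude that the organoids grew, with the typical projected area doubling in a week while their number stayed about the same. This corresponds to a diameter increasing from about 160 to 225 µm and, if they are roughly spherical, a nearly threefold gain in enclosed volume, including any lumen. The cultures are expanding through enlargement of existing organoids, and we would report this as reproducible across three independent differentiations, with the six wells in each serving as technical replicates.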